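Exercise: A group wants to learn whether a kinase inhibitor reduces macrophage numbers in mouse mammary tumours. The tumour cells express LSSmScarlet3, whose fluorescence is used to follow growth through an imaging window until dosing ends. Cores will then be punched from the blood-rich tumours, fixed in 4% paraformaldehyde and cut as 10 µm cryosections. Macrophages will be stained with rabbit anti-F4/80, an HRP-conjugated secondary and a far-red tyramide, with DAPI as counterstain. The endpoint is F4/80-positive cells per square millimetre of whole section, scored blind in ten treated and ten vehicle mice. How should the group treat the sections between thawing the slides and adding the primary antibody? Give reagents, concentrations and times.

Start with the tissue and the detection chemistry. These tumours are rich in blood, and tyramide is deposited wherever there is peroxidase activity. Haemoglobin and granulocyte peroxidases can remain active after paraformaldehyde, so they could create false cells. If the inhibitor changes bleeding or neutrophil numbers, that error would differ between groups, and blind scoring would not remove it. The sections need a peroxide quench.

Could peroxide damage LSSmScarlet3? It might, but that fluorescence has done its job once dosing ends. The count is per area of whole section, so nobody needs the reporter to outline the tumour. Any surviving signal should also be poorly excited in the far-red channel.

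Now consider the strength. A few minutes in 0.03% peroxide would probably be exhausted by this much blood. At 3% or more, the benefit levels off, while vigorous oxygen bubbling can lift a 10 µm cryosection. About 1%, given longer to work, is a sensible position between those failures. Extending it for hours would mainly add risk to the epitope.

Heat retrieval is probably unnecessary in ordinarily fixed frozen tissue and could cost sections. Biotin blocking is irrelevant because the system uses no streptavidin, and a rabbit primary avoids the need for mouse-on-mouse blocking. F4/80 is a surface protein, so a little detergent is enough, whereas much more could extract membrane.

I would air-dry the thawed slides for 30 minutes, then wash three times for 5 minutes in PBS. Quench in fresh 1% hydrogen peroxide in PBS for 30 minutes in the dark, and repeat the three washes. Block for 60 minutes in PBS containing 5% normal serum from the secondary's host species, 1% BSA and 0.1% Triton X-100, then drain and add the primary. Do everything at room temperature, identically for both groups. As the one check, first run a particularly bloody section without primary through the full tyramide reaction, and lengthen the quench if blood cells still light up. I am confident that quenching is right, and fairly confident that this strength will suffice.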